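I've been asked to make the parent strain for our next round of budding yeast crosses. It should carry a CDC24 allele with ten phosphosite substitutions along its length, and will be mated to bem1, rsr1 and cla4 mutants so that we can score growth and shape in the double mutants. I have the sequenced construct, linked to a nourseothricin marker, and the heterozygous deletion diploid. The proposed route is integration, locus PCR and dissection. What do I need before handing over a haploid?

Every cross will inherit whatever this parent really carries, so I need its sequence. A multisite CDC24 fragment can displace the deletion marker and give the right PCR product while the haploids remain wild type at one or both of the two most 5′ sites. Following drug resistance through the crosses would never reveal that. We could end up reporting no genetic interaction for substitutions that were absent from the start.

So I'll extract genomic DNA from each haploid intended as a parent, sequence the allele all the way through, and align it with the construct. The construct's own sequence can't stand in for this, and neither can healthy growth.

If I repeatedly get incomplete alleles, I can try a centromeric plasmid: transform the diploid, sporulate, and keep spores with both deletion and plasmid. I can't assume better retention there, so those get sequenced too. The crosses would then have to track both elements, with wild-type CDC24 on the same vector as the control.

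I'll set up matings when a parent shows all ten changes.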